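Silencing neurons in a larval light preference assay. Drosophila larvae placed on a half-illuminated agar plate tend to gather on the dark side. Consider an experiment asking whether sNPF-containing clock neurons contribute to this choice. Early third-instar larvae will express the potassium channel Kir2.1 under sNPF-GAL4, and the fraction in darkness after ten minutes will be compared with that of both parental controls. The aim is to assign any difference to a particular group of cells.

A silencing experiment tests the cells in which the driver supplies the effector, and these need not match the cells that contain the peptide. In adult flies, maps predict about four sNPF-containing s-LNvs and two LNds per hemisphere, but at least one sNPF-GAL4 line labels them only rarely, even with a strong reporter and antibody staining. That adult result does not establish what happens in larvae. It is good reason to obtain larval counts before interpreting a plate assay.

First, cross the driver to 40xUAS-mCD8::GFP and rear the offspring under the light cycle and temperature planned for the assay. Dissect about five larvae at the assay stage, covering both sexes if both will be tested.

Second, stain for GFP and PDF, which identifies the four PDF-positive lateral neurons in each larval hemisphere. If other clock neurons matter, add Timeless and fix at zeitgeber time 20, remembering that the larval DN2 cells cycle in the opposite phase.

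Third, find the clock cells in the marker channels and only then score GFP. Record the number labeled per hemisphere. Bright labeling elsewhere, such as in the mushroom bodies, distinguishes poor clock coverage from a failed cross or stain.

Fourth, if coverage is good, repeat the count with tagged Kir2.1. An unlabeled cell may or may not hold enough channel to silence it, so unchanged behavior with poor labeling cannot exclude a role for that cell.

Fifth, obtain separate evidence for any positive result, because the driver also reaches neurons outside the clock. Loss of the effect with CRY-GAL80 is insufficient, since that repressor could act in some of them. Silencing with a verified PDF-GAL4 offers a more direct test of the lateral neurons.

Run the assay with sNPF-GAL4 and that supporting test if the larval clock cells label reliably. If they are nearly all blank, validate PDF-GAL4 in larvae and build the experiment around it.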